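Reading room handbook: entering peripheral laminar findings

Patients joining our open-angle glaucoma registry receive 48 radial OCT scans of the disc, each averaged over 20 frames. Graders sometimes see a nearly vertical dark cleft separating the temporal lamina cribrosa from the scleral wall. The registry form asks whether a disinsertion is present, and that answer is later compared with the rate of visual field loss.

Confirm the cleft on a polarization-independent image before answering yes. Standard OCT detects one polarization component, and birefringent sclera can make an attached lamina look severed, even on averaged, consecutive or en face views.

1. Book a dense volume on a scanner with polarization-diversity detection, because you need both orthogonal complex signals, E1 and E2. Have the reference powers balanced so that neither channel dominates.
2. Find the cleft in |E1 + E2|², which imitates the registry scan. Skipping this lets a wrong slice pass for a vanished cleft.
3. Switch that slice to |E1|² + |E2|². This is the deciding step, because summing intensities removes the polarization dependence. Filling in means artifact, while persistence supports disinsertion once shadows are ruled out.
4. Compare the two en face images to check that your verdict holds along the cleft.
5. If rescanning is impossible, enter "suspected marginal defect, birefringence artifact not excluded" and the scanner model. Keep the finding, since the limited evidence suggests that most apparent defects are real, but list it apart from central holes so analysts can test its influence.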